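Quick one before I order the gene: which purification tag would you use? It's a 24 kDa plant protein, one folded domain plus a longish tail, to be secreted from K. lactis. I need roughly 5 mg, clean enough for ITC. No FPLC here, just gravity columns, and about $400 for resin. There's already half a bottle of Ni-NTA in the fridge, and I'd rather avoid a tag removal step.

Use a C-terminal His6 tag and leave it on. It suits your resin, rarely disturbs ITC, and avoids interfering with leader processing. The exception is if the tail is C-terminal, since yeast proteases may clip it and take the tag along. In that case, tag the N-terminus, a short spacer after the Kex2 site. Either way, avoid the binding surface.

1. Test 50 mL of culture first, then scale for about 10 mg to cover losses.
2. Dialyse the supernatant, or concentrate and exchange it, into 50 mM phosphate, 300 mM NaCl, pH 8, then filter. Spent medium is often acidic and can strip nickel.
3. Batch-bind to 2 mL of Ni-NTA for an hour, pour into a column, wash with 20 column volumes containing 20 mM imidazole, and elute with 250 mM.
4. Check purity on a gel, adding gravity ion exchange if needed.
5. Dialyse thoroughly and prepare the binding partner in the same dialysate, because buffer mismatch produces large background heats.

Twin-Strep is better if your interaction involves metals, which His tags bind. It also gives excellent purity by gravity, but the resin will take much of your budget.

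Before ordering, check for N-glycosylation sites and for Lys-Arg or Arg-Arg pairs in the tail, which Kex2 may cut. Yapsin proteases can also cut after a single Lys or Arg. If the tail isn't needed for binding, consider omitting it. If you keep a tail rich in serine or threonine, confirm both ends of the protein by mass spectrometry before ITC, since O-glycans can make a clipped protein look full length or larger on a gel.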